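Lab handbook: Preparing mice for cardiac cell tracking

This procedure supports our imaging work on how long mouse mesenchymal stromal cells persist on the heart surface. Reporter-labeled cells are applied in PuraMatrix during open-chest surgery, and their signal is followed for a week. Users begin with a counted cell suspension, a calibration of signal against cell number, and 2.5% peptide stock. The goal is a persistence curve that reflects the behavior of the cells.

A hasty curve can show rapid biological clearance when the preparation really killed the cells or let them slide off. The step most likely to mislead is neutralizing the peptide beforehand.

1. **Add no NaOH.** Bringing the peptide to pH 7 forms dense aggregates and increases cell death within minutes. The unadjusted cell mixture has a pH of 4–5, which rat and human stromal cells can tolerate for an hour.
2. **Discard any batch already neutralized.** Sonication restores its compatibility with cells, but very little remains on a beating heart after an hour. The peptide probably needs to complete its assembly on the tissue.
3. **Choose 0.8–1.0% final peptide.** Less holds poorly, while 1.2% and above damages cells. Multiply final volume by target concentration and divide by stock concentration. A 50 µL batch at 0.8% needs 16 µL of stock, sonicated beforehand for easier pipetting.
4. **Add 9 µL of 28% sucrose.** This gives 25 µL at about 10% sucrose and does not trigger setting.
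5. **Prepare about 625,000 cells in 25 µL of Hanks' balanced salt solution.** Keep them separate from the peptide, because salt starts gelation.
6. **Mix gently once the heart is exposed, and apply in drops.** You have at least twenty minutes of pipetting time. A rat takes about 80 µL, so establish the smaller mouse volume in a pilot and record the dose applied.
7. **Verify survival for each new cell line.** Stain for dead cells at 10 and 60 minutes across several peptide concentrations, with saline controls. Mouse cells need this check because their acid tolerance cannot be assumed.
8. **Screen on glass, then confirm in the animal.** Reject a mixture if 20 µL runs during five minutes on a vertical slide. Before starting a tracking series, confirm labeled cells on the heart an hour after chest closure, since a gel can pass on glass and still detach.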